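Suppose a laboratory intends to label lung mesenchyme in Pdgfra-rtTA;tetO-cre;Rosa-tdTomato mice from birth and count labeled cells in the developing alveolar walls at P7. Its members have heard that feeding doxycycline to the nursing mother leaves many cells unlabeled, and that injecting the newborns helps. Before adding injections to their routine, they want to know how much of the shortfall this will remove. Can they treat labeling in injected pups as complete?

Most people begin by putting the dam on doxycycline chow at delivery. Bench experience in this strain's lung is that chow alone labels far fewer cells than chow plus a pup injection. That experience supplies no figure for the gap, so expect a large improvement without assuming complete coverage.

Keep the dam on ordinary food through pregnancy. At P0, weigh each pup and give one intraperitoneal injection of doxycycline at 100 mg/kg. With 10 mg/mL in sterile saline, a 1.4 g pup receives 14 µL. Use a 30-gauge or finer needle and watch for leakage. From that day until P7, feed the dam chow containing 625 mg doxycycline per kg.

To learn how much shortfall remains, count the fraction of Pdgfra-expressing cells that carry tdTomato. Undosed pups of the same genotype should show only rare labeled cells. If coverage is poor, check injection technique, drug and genotypes, and then try repeat dosing.

The laboratory should adopt the injection and report its measured coverage alongside the alveolar counts.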